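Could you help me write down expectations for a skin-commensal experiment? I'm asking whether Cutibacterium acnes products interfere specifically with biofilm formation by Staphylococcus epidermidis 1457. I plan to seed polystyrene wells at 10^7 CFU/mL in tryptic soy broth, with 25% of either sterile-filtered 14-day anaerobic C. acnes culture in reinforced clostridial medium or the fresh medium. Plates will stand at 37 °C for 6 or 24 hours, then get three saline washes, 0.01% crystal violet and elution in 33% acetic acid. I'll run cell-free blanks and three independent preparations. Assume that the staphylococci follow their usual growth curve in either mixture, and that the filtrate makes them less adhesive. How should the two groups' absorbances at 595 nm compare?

The crystal violet plate assay relies on an organism forming a layer on plastic that survives rinsing and binds dye roughly in proportion to its biomass. It was established largely with adherent staphylococci grown in tryptic soy broth. Strain 1457 fits those requirements well, since it produces abundant polysaccharide intercellular adhesin and forms a firm film on polystyrene. Three gentle saline washes should leave the control film in place while removing loosely attached cells, which is the distinction this experiment needs.

Reading the stain as a measure of adhesion also requires comparable growth. Spent medium can slow bacteria through acids or nutrient depletion, and a substantial shortfall in cell number would lower staining, particularly at 6 hours. Here, however, growth is stipulated to follow the usual curve in both mixtures, so that explanation does not apply. A turbidity reading or count from resuspended parallel wells would document this in the actual experiment.

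The remaining requirement is that the signal stays within a useful range. A heavy 24-hour film could take up much of the dilute 0.01% stain or give an eluate too dark for the reader, compressing the difference. To hide the effect altogether, both groups would have to reach that ceiling, which is unlikely at both time points if adhesion is appreciably reduced. Dark eluates can be diluted, and cell-free blanks for each mixture account for dye retained by medium components.

The filtrate wells should therefore give lower blank-corrected absorbance at 595 nm than the fresh-medium wells, because more of the same total population washes away. The difference should be apparent at 6 hours and remain at 24 hours if the reduced adhesiveness persists, although its size cannot be predicted from these assumptions. With growth unchanged, that result supports interference with attachment or biofilm accumulation rather than general growth inhibition.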